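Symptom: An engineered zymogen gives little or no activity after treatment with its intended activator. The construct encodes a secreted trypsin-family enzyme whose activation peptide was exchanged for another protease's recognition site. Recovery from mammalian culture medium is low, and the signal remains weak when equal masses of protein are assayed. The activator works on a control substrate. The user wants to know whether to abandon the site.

Likely cause: The scaffold lacks trypsinogen's acidic, enterokinase-cleavable propeptide. Without it, expression can fall, and activity after activation can be severalfold lower or undetectable even with a good site. Matching protein mass does not match the amount of activatable zymogen.

Remedy: Keep the site for now, and proceed as follows.

1. Rebuild in the order signal peptide, acidic propeptide, new site, and mature enzyme, with any tag at the C-terminus. Cleavage must expose the exact mature N-terminus.
2. Produce both versions in parallel, and score yield separately from activity per milligram.
3. Set the incubation from a time course with and without activator, allowing hours to a day.
4. Calculate the signal window as activated Vmax divided by untreated Vmax.
5. Verify processing by immunoblotting and N-terminal sequencing.
6. Challenge the construct with other proteases expected in the samples.

Limits: This design is unsuitable where enterokinase is present, and serum inhibitors can block activators such as prostate-specific antigen. Support is limited to trypsin and granzyme B under few conditions, so rely on step 2 to establish the benefit for your enzyme.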